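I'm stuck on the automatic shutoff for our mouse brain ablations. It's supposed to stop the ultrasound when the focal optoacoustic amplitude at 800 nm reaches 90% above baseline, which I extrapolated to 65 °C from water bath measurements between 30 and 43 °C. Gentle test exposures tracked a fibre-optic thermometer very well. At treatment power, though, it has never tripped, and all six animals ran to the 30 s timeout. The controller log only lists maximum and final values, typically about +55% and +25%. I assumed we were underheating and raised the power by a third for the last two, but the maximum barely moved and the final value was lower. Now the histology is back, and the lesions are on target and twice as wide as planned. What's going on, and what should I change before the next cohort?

You're almost certainly overheating, and the +90% threshold is probably unreachable. Your calibration only holds in native tissue. Above roughly 50 °C, coagulation changes absorption and the Grüneisen parameter, while increased scattering probably reduces the light reaching the focus. In brain near 800 nm, the signal can therefore peak within seconds and fall as the lesion grows, explaining why more power lowered the final value. This doesn't happen in every setup, so confirm it in yours.

Return to the original power or lower, and replace the 30 s timeout with a limit established from a duration series, say 2, 4, 8 and 15 s, in fresh brain at 37 °C, through skull if applicable. Record full amplitude traces with the thermometer beside the focus, then measure the lesions.

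A smooth rollover during sonication supports coagulation. Abrupt jumps or broadband acoustic emissions suggest bubbles, so reduce power. If the signal recovers immediately when the ultrasound stops, suspect interference and acquire during brief gaps.

Trigger on a sustained drop from the running maximum, starting around 5% if noise allows. A plateau alone can be ordinary heating. The focal downturn marks probable lesion onset, so for a larger lesion, average the signal in 0.25 to 0.5 mm shells shaped like the focus. Stop when the shell just inside your planned boundary turns down, since this can underestimate size. If that still overshoots, stop at about +35% plus a calibrated dwell, or use fixed timing. Treat any timeout as a fault to investigate.

Check whether the imaging system saved raw frames from those six animals, since you could replay them to test the new rule. Then confirm lesion size in two or three mice before the cohort, because perfusion will change the dose.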